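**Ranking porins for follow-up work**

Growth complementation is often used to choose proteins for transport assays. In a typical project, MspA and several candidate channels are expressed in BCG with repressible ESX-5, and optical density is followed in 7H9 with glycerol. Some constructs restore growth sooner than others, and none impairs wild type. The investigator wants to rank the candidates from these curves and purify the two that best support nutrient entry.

Repeat the curves with neither copper nor zinc added before ranking anything. At 7H9 concentrations, either metal can inhibit an MspA-expressing ESX-5 knockdown, even without repression, while sparing wild type with the same porin. An effective channel could therefore rank low, even in copper-free broth. Prepare the base from individual ingredients, omitting albumin enrichment. Iron is tolerated and may be included. Score each repressed strain against unrepressed controls in that medium. Because the evidence covers only MspA in one M. tuberculosis strain, check each construct by restoring the metals singly.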